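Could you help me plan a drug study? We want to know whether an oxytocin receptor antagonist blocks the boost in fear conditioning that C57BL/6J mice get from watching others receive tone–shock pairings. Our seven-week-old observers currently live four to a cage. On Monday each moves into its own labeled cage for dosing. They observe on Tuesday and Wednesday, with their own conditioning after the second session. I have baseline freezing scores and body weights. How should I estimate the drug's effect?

Most people would keep that schedule and compare drug with vehicle. However, living alone from just a day before observation can weaken later fear acquisition in this strain. Your vehicle group could have less boost to block, making an active drug look ineffective.

1. Identify mice by tail marks, and keep each foursome together for two to four weeks, apart from demonstrators.
2. On Monday, transfer each intact group to a clean cage.
3. Before the first observation, prime each mouse with one unsignaled shock (0.5 mA, two seconds).
4. Separate mice only for dosing and sessions, and reunite them for Tuesday night.
5. After Wednesday's observation, hold each alone for about 15 minutes, then give five tones and five pairings.

Within both treatments, include identically housed and primed controls whose demonstrators hear only tones. Calculate the boost as observer minus control freezing on trials 7–10, and test the drug-by-observation interaction.

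Evidence for the housing effect is limited, so pilot the vehicle groups to confirm a clear boost that stays below ceiling.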